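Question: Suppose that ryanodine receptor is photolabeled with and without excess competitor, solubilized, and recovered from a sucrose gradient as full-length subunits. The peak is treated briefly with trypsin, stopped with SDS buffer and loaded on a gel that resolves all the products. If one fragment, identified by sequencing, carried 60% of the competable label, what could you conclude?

Model answer: Indiscriminate sticking of the probe is not the explanation, since only competable label is counted.

Keeping one fraction can distort a result whenever some parts of the target are recovered better than others. A receptor nicked before sedimentation can leave a labeled domain high in the gradient with little change in its own position, exaggerating the shares of whatever remains. That requires a broken backbone at the time of separation. Here the subunits cross the gradient whole, with every region covalently joined, and all the cleavage products then reach the gel.

The ordinary reading therefore holds: this fragment contains 60% of the receptor's specifically attached label, and probably lies at or near a binding pocket. Report that share as measured, without converting it to an affinity or a number of sites.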